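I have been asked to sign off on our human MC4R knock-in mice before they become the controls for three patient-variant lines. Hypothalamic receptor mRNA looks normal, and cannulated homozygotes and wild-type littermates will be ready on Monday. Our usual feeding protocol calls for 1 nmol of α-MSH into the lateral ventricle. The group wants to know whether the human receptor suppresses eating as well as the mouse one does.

A nanomole could drive even a less sensitive receptor to full effect, natural ligand or not. I should expect a deficit to show around 40 pmol and be hidden by about 200 pmol. Those amounts rest on thin evidence, so I will first find the smallest reliably effective dose in wild-type littermates. Both genotypes will then get vehicle, that dose and five times as much α-MSH as a positive control. I will test the genotype-by-dose interaction on baseline-normalized intake. A shortfall confined to the low dose would mean reduced sensitivity.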